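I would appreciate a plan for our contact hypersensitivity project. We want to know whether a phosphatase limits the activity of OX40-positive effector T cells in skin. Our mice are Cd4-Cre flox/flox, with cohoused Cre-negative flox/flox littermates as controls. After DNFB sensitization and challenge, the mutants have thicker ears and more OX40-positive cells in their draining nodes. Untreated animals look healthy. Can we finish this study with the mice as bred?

Yes, you can. Skin experiments need extra separation when deletion is driven by the OX40-Cre knock-in, which also recombines in epidermis and hair follicles. In your study OX40 is only a marker that you stain for. Your driver is Cd4-Cre, so that reason for building marrow chimeras does not apply.

Go ahead with the standard littermate design:

1. Confirm loss of the phosphatase in sorted T cells.
2. Match groups for age and sex, and include Cre-positive mice with wild-type alleles to control for Cre itself.
3. Measure both ears before challenge, then apply DNFB to one and vehicle to the other.
4. Measure again at 24, 48 and 72 hours, blind to genotype. Subtract the change in the vehicle ear from the change in the treated ear, and count each mouse as one replicate.
5. Add unsensitized, challenged mice to assess simple irritation.

Cd4-Cre deletes in the thymus, affecting CD4, CD8 and regulatory T cells, so check their baseline numbers. Report a reproducible difference as an effect of deletion in T cells, without assigning it solely to the OX40-positive subset.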